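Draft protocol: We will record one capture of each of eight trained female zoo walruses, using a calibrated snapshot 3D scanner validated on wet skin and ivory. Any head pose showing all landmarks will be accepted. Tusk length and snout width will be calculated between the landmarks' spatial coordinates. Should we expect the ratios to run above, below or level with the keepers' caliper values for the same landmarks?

Comments: Glare from wet surfaces would ordinarily be the concern, but your validation covers it. Accepting one pose per animal resembles a riskier practice, measuring from a lone photograph. Flattening a scene shortens whatever slopes away from the picture plane, which is why photographed walruses tend to be aged too young.

That loss depends on discarding depth, and your coordinates retain it. The distance between two points in space is unchanged by rotation, so expect agreement with the calipers, within ordinary measurement error.

1. Take one capture showing all landmarks.
2. Mark the gumline, tusk tip and both snout edges.
3. Divide tusk length by snout width.
4. Compare each ratio with its caliper value.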